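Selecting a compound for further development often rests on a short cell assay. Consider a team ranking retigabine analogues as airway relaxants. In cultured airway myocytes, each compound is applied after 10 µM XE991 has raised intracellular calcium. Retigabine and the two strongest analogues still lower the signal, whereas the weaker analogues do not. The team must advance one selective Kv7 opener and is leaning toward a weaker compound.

Measure how fully XE991 inhibits the cells' Kv7 current before rejecting any compound as unselective. A 10 µM dose suppresses Kv7.4 well enough that retigabine scarcely revives it. Kv7.5-containing channels, however, retain about half their current, which retigabine can lift above the untreated level. In such cells, this assay could eliminate the best openers precisely because they work well.

Establish the dominant subunits by quantitative PCR and supporting immunostaining. Obtain the unblocked fraction, u, by voltage clamp, since the estimate u = 1/(1 + concentration/IC50) is only approximate. Multiply u by each compound's fold enhancement of current at the relevant voltage. If u is 0.5, a threefold opener gives 1.5 and should reverse the blocker through Kv7 alone, while a 1.2-fold opener gives only 0.6.

Retain compounds whose product approaches or exceeds one, and verify rescue by recording with both drugs present, because published experience is inconsistent. Rescue does not rule out additional targets. Count this assay against a compound's selectivity when its effect survives block shown to be nearly complete.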